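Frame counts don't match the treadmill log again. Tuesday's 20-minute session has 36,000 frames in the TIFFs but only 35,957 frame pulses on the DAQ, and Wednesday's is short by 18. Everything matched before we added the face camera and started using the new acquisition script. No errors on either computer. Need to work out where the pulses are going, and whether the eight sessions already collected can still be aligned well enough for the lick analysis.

The new script is the main suspect, and the sessions are probably recoverable. At 30 Hz, the deficits amount to 1.4 and 0.6 seconds, enough to matter for licking. Plot the intervals between recorded pulses and look for these patterns:

1. If all are about 33 ms, the DAQ probably started late or stopped early. Start it before imaging, stop it two seconds afterwards, and drain the buffer before closing.
2. If there are irregular intervals at read boundaries, samples are being lost between chunks, perhaps while video is written. Use one continuous, hardware-clocked task and a separate camera process.
3. If there are scattered 67 ms intervals, individual pulses are being missed. Check whether the sampling rate fell, and use 10 kHz or widen the pulses.

For isolated misses, interpolate and confirm that the count matches the TIFFs. For truncation, anchor at the intact end, where the log shows silence beyond the pulse train, and extrapolate. Lost chunks also lose licks, so use chunk timestamps and exclude affected trials, or keep only data before the first gap.

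Validate each repair by comparing image motion with running onsets early and late in the session. Agreement within a frame or two is enough for most lick-triggered averages. If the cause remains unclear, run both scripts for 20 minutes with the camera on and off.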